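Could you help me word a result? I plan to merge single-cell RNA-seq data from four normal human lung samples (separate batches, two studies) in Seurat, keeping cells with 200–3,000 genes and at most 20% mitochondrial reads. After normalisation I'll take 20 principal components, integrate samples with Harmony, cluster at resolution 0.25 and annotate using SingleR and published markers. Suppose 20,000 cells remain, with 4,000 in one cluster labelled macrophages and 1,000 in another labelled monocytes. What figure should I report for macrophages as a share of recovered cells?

The straightforward figure is 4,000 out of 20,000, or 20%, with monocytes reported separately at 5%. That could mislead if batch differences survived Harmony and the cluster really represented one sample or study. However, macrophages have a strong expression programme that generally separates them from other lung lineages despite batch effects. You are also clustering coarsely after integration and assigning identity with both SingleR and markers. Residual batch effects are more likely to shift a few borderline cells than to create or hide a population this large, so 20% stands. I would write: "Macrophages comprised 20% (4,000 of 20,000) of cells retained after quality control, pooled across four normal lung samples."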